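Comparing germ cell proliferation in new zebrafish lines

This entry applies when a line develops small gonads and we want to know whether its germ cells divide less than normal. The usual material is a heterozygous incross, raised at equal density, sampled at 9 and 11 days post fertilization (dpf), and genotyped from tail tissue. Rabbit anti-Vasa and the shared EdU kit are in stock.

1. Choose phospho-histone H3 (pHH3), because it is endogenous. EdU immersion can leave dividing germ cells blank amid well-labeled soma, so somatic labeling cannot validate it.
2. Fix stage-matched larvae overnight in 4% paraformaldehyde at 4°C. Hold in methanol at −20°C for at least 16 hours, rehydrate, digest with proteinase K to admit antibodies, and block.
3. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C. Amplify pHH3 with an HRP secondary and fluorescent tyramide, titrated against a no-primary control to limit background. Add a fluorescent secondary for Vasa, plus DAPI.
4. Image whole gonads at steps of 5 µm or less. Accept nucleus-wide pHH3, because counting only metaphase and anaphase discards prophase cells.
5. Record 100 × pHH3-positive germ cells / all germ cells per gonad. Values can reach about half and may include G2, so use them only for comparison.
6. Count germ cells every two days from 8 to 14 dpf, since experience with these assays varies between labs. Zero labeling with rising counts means the assay failed.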